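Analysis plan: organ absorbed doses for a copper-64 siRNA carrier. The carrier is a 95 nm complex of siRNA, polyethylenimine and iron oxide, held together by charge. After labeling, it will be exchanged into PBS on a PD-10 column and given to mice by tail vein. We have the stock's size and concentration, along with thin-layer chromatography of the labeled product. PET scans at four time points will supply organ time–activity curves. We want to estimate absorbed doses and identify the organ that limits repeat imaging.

The dose estimates require an injectate of the intended size. Desalting into PBS can create micron-scale aggregates that lodge in lung capillaries, which could wrongly make the lung appear dose-limiting. Radiochemical purity cannot reveal them.

We will therefore pass the pooled fractions through a sterile 0.22 µm PVDF filter, budgeting for a loss of about a fifth. Activity per milliliter and particle concentration will be measured in the filtrate, the latter against standards of the same carrier. Injection volume will equal dose per kilogram × body mass ÷ filtrate concentration. Organ curves will be normalized to the filtrate activity actually delivered before they are integrated.

Beforehand, a run with nonradioactive copper will be sized after labeling, desalting and filtration. Animal work will require a single final population well below the pore size, a polydispersity index under about 0.3, and free siRNA on agarose only after heparin treatment.

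Support for this step comes from one platform, and its effect on lung uptake is inferred. We will verify recovery for our carrier.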